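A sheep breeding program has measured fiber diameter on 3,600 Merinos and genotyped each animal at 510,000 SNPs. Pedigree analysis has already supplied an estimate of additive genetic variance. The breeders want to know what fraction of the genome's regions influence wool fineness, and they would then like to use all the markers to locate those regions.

Causal loci lie in some chromosome segments, and nearby SNPs track them through linkage disequilibrium. Divide the genome into W windows of about 1 Mb, each carrying effects with probability P. If w windows are currently included, the likelihood for P is proportional to P^w × (1 − P)^(W − w). A uniform prior therefore gives the update

P ~ Beta(1 + w, 1 + W − w).

Within an included window containing m SNPs, admit each with probability min(1, k/m). About P × W × k SNPs then have effects, each contributing roughly Hσ², where H is mean heterozygosity. Equating their total to the additive variance Va, at starting value P₀, gives the prior mean

σ² = Va/(H × P₀ × W × k).

The update counts included windows whatever their reason for inclusion. With SNPs vastly outnumbering sheep, empty windows can enter, probably by fitting noise, and drive P toward one in every chain. Giving windows their own variances makes a tiny variance interchangeable with exclusion, so P stays near P₀.

However, the positions of causal loci do not depend on marker density. **We can estimate P on a thinned panel and fix it in the dense analysis.**

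1. Keep about 50,000 evenly spaced SNPs.
2. Fit one common variance with k = 10, drawing P at every iteration. Start chains at 0.04 and 0.4.
3. Distrust estimates that track their starts or approach one. Check recovery by simulating traits with known P on these genotypes. If it fails, thin further or report a range of assumed values.
4. Fix P at the pilot's posterior mean and fit all SNPs in the same windows, with k = 2 and a recalculated variance prior. Window-specific variances are now usable.
5. Repeat at the pilot's credible limits. If you narrow the windows, keep P × W roughly constant.

Support comes from limited simulations of each stage separately. Recovery is untested for real traits, rare variants and major genes, which makes step 3 important.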